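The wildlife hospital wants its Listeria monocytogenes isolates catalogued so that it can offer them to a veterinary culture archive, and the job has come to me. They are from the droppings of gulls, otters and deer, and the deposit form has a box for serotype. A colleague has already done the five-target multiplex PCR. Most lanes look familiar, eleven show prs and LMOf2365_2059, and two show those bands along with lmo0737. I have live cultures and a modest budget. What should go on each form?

The key says my eleven are 1/2b, 3b or 7, but it reads marker genes, which can be gained or lost while the antigens stay the same. The 4b clone ST782 lacks LMOf2365_1900 and gives these exact bands. So do 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. With unfamiliar wildlife strains I cannot dismiss either, and another PCR would just reproduce the pattern.

First, I will give the catalogue separate columns for PCR profile, final serotype and supporting method. All eleven stay provisional.

Second, I will restreak the two three-band isolates to check purity. That dual profile can be real, and the characterized examples have been 1/2a. If LMOf2365_1900 were there too, I would be looking at the 4b variant IVb-v1.

Third, and this is where the money should go, I will sequence all thirteen and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). Lineage II points to 1/2a. Lineage I holds both true 1/2b and ST782, so I must identify the clone. The software's PCR-serogroup field only rereads the same markers, and I will not use it.

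I could instead send live cultures for full serology, with O antigens separating 4b from 1/2b and H antigens separating 1/2a from 1/2b. If both options cost too much, I can screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, although those markers can move too. Anything unverified among the eleven gets deposited as "PCR profile IIb, serotype unconfirmed."

Where results conflict, I will trust serology or the core genome, and inspect the marker's flanking genes to tell true loss from an assembly gap. I will not assume that isolates of one sequence type share their bands. Finally, since no general error rate is known, I will note how many of the eleven were reassigned out of those checked.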